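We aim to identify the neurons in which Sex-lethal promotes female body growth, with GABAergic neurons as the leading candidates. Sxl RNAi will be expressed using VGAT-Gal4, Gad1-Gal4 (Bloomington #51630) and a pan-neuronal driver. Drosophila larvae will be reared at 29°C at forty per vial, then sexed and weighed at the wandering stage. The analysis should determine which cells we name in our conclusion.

The natural first analysis is to compare each knockdown with its controls and declare a GABAergic requirement if both transmitter drivers reduce female mass. Both do reduce it, but the inference fails. Their third-instar patterns overlap only partly with GABA staining, and only the characterised VGAT-Gal4 line includes the insulin-producing cells (IPCs), where Sxl promotes growth. Its effect is likely to run partly through IPCs, though brain neurons common to both drivers remain an alternative. We will therefore proceed as follows, analysing the sexes separately.

1. We will test IPCs by Ilp2-Gal4 knockdown. This will not depend on finding abnormal Ilp2 retention, phospho-Akt or FoxO localisation, since all three can miss an IPC contribution in young larvae.

2. Because Ilp2-Gal4 also weakly marks some nerve cord neurons, we will repeat with Ilp2-lexA::VP16 and lexAOP-Gal80, building a recombinant if necessary. Rescue, judged against matched no-RNAi and no-LexA controls, will establish an IPC requirement without locating any other driver's effect.

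3. We will verify protection by Sxl staining, as it can fall short in about a fifth of animals.

4. We will map both broad drivers with UAS-CD8::GFP and Ilp2 staining at the onset of growth divergence and in late third instar, alongside Ilp2-Gal4 and reporter-only controls. This documents expression alone. A driver will skip subtraction only if IPCs are unlabelled and retain normal Sxl after knockdown.

5. As a new application, we will attempt subtraction with any broad driver that reaches IPCs. Rescue will implicate them. Partial or absent rescue despite verified protection will lead us to map the remaining cells.

6. If Ilp2-Gal4 and Gad1-Gal4 each give a partial effect, we will combine them and compare with single-driver and pan-neuronal knockdown. A deficit exceeding either single effect will support additive contributions.

Our conclusion will name IPCs if verified rescue supports it, and other populations by their driver. We will write "GABAergic" only after demonstrating that the GABA-positive subset is responsible.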